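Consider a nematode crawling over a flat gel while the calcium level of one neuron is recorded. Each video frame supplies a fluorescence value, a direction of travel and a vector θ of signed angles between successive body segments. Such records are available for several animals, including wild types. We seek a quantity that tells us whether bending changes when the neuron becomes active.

The customary choice, B = Σ|θᵢ|, discards the distinction between propulsive waves and turns. Since these tend to trade off, B can hold steady while both change.

To recover them, write the wave at body position s as A sin(ks − φ). This expands to A cos φ sin ks − A sin φ cos ks, a weighted sum of two fixed shapes. Undulation dominates crawling, so the first two principal components of pooled wild-type postures, the eigenworms e₁ and e₂, approximately span those shapes.

Projection therefore isolates the wave, u = (θ·e₁)e₁ + (θ·e₂)e₂, leaving r = θ − u as turning. Signed values cancel across phases and sides, so we take magnitudes: U = Σ|uᵢ| and T = Σ|rᵢ|.

Brief effects are diluted over a whole recording, and reversals and pauses add other calcium signals. Hence we average U and T around calcium peaks during forward travel, starting with windows of one to two seconds.

The argument assumes ordinary crawling. Confirm that u travels regularly along the body and that T follows path curvature.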